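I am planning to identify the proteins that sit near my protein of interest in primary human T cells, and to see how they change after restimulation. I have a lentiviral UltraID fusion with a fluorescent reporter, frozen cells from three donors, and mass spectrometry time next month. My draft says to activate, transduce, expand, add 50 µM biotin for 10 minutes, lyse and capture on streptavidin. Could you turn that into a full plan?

The change that matters most is to start at 500 µM biotin for 16 hours. Your draft uses the cell-line pulse, which can yield nothing detectable in expanded T cells. Their own carboxylases may compete for the biotin, although that explanation is unproven.

1. Try the construct in a cell line at 50 µM for 10 minutes. If it works there and is expressed in T cells, a blank T cell blot points to the labeling conditions.
2. Transduce about 20% of the T cells to limit overexpression, and sort on the reporter.
3. Use normal biotin-containing medium throughout. Depleting it to lower background can provoke stress and inflammatory responses.
4. Prepare aqueous biotin. Reaching 500 µM from a 50 mM DMSO stock would add 1% solvent.
5. Pilot 50 and 500 µM, each for 2 and 16 hours at 37°C. The recommended values have a narrow evidence base, and the minimum time is unknown.
6. Include untransduced cells and UltraID fused to an inert protein of similar size, such as GFP. Match activation states, and test each culture with and without added biotin.
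7. Wash thoroughly before lysis, as free biotin competes for the beads.
8. Select the mildest condition whose streptavidin blot clearly exceeds the no-added-biotin lane and differs in pattern from the control fusion. Verify unchanged viability, CD69 and cytokine production before scaling up.
9. For restimulation, give separate cultures 500 µM biotin in successive windows of 2 to 3 hours. Overnight labeling pools neighbors from the whole period and may raise background. Switching to APEX for speed is risky, because its peroxide step can kill these cells.
10. Analyze total lysates too, since activation alters protein abundance.
11. Confirm enrichment of known partners and repeat the screen, as hit lists may overlap only modestly.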